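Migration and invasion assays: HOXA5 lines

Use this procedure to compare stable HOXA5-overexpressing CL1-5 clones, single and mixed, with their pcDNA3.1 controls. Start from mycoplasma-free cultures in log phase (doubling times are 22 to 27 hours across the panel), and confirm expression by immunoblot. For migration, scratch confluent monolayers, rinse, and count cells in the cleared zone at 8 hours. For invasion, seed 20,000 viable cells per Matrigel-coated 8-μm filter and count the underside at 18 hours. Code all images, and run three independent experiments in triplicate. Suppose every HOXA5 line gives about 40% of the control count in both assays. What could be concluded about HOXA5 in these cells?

The scratch assay measures movement across a surface, while the Matrigel assay requires cells to penetrate a matrix and then pass through the filter. Both are read as cell counts, so division during the assay can contribute, and a slower-growing line could appear less motile.

The doubling times put a limit on that contribution. In 8 hours, cells doubling every 22 hours increase about 1.29-fold, and those doubling every 27 hours about 1.23-fold. Over 18 hours, the figures are about 1.76 and 1.59. Even if every HOXA5 line were at the slow extreme and every control at the fast one, growth alone would leave the HOXA5 counts at roughly 95% of control for migration and 90% for invasion. It cannot account for counts of 40%.

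Agreement between single and mixed clones makes an insertion-site effect or a peculiarity of one clone unlikely. The pcDNA3.1 lines control for transfection and selection, and coded images protect against counting bias.

The conclusion is that HOXA5 overexpression suppresses migration and invasion of CL1-5 cells in vitro, reducing each by about 60%. Because the two fall by a similar amount, reduced motility could explain the lower invasion without a separate effect on matrix degradation. Report each line as a percentage of its matched control, using the three independent experiments as the replicates.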